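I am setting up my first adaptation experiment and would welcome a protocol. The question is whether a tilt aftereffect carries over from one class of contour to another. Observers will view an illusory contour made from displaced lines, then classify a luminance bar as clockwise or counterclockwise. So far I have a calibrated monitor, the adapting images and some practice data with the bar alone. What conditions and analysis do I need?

Your central condition should show the bar against the adaptor's own line pattern, with the displacement removed. A bar alone seems cleaner, but it alters background and contour class together. Because aftereffects partly depend on background similarity, you could find almost nothing on gray even when transfer exists. Neither equating mean luminance nor dividing by a within-class aftereffect removes that confound.

Prepare four test backgrounds at equal mean luminance.

- The matched background inherits the inducers' orientation, width, spacing and luminance, plus the field luminance and aperture. Its lines are unbroken and fall halfway between the adaptor's line positions, with the bar on top.
- The gapped background is similar, but its lines never touch the bar, which tests the role of intersections. For a bar about 0.1° wide, leave a corridor about 0.5° wide. Vary the ends by up to 0.3° to prevent a contour from forming.
- The orthogonal background has short lines at right angles to the inducers, with the gapped version's total length. Jitter their positions so that spaces do not betray the answer.
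- The uniform gray background supplies a second mismatch.

Start with a black bar, and pilot other contrasts or polarities before relying on them. Have everyone complete unadapted trials on all four backgrounds, followed by adaptation blocks in counterbalanced order. Include bar-to-bar adaptation, which should give a considerably larger effect.

For each condition, fit P(clockwise) = 1/(1 + exp(−a(x − b))), with x denoting orientation. Subtracting the same background's baseline b from adapted b gives the aftereffect, free of additive line biases. Test the difference between matched and mismatched aftereffects directly within observers.

A reduced a would suggest that texture impairs judgment. To separate similarity from salience, try all four adaptor-test pairings of two backgrounds. Similarity strengthens both matches, whereas salience favors a prominent adaptor followed by a faint test.

This advice rests on limited data, so let your own comparison establish the benefit.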